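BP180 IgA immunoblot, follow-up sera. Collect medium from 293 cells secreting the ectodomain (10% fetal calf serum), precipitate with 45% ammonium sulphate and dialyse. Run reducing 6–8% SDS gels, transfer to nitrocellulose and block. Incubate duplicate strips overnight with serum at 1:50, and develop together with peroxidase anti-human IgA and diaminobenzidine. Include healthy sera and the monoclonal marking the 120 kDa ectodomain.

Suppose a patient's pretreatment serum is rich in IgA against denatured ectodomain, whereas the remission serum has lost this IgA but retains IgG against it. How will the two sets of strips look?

I first wonder what else ends up on the membrane. Ammonium sulphate at 45% leaves most albumin in solution but brings down calf globulins and some 293 proteins with the ectodomain, and dialysis keeps them. Some people have IgA against bovine proteins, so extra bands are possible. However, reduction splits bovine IgG into chains of about 50 and 25 kDa, well below the target. To mislead me, a contaminant would have to run at almost exactly 120 kDa and bind enough of this patient's IgA to rival a strong specific signal. That is unlikely, and the monoclonal and healthy sera help me distinguish the target from background. A doubtful band could be checked against identically processed medium from untransfected cells.

Next I consider whether the retained IgG could interfere. It will still bind the ectodomain, but an ordinary alpha-chain-specific conjugate will not report it. Making the remission strips positive would take substantial light-chain or gamma-chain cross-reactivity, which I have no reason to expect. IgG could also compete for epitopes before treatment, but abundant IgA incubated overnight at 1:50 should still bind plenty of antigen.

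Finally, SDS and reduction destroy conformational epitopes, but this IgA recognises denatured protein, so that costs me nothing here. Nitrocellulose retains the antigen, blocking covers the unused surface, and developing the strips together keeps the diaminobenzidine reaction comparable.

I expect both pretreatment strips to show a clear brown band at 120 kDa, aligned with the band marked by the monoclonal and its own appropriate secondary. Both remission strips should be blank or at background in that position, like the healthy controls, despite the persisting IgG. Any faint bands elsewhere would not change that reading.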